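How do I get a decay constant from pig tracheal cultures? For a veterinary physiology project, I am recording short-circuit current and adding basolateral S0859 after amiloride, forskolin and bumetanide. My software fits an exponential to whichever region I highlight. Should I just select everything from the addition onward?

First repeat the protocol on matched inserts with CFTR fully blocked or knocked out. In human bronchial cultures, S0859 triggers a brief CFTR-independent rise, probably through calcium-activated chloride channels, which distorts early fits. Check whether yours do too, and highlight only the region after any rise ends. Alternatively, suppress it with apical CaCCinh-A01, having verified that the rise disappears and CFTR current is preserved. Subtract the control response only if it returns to baseline. S0859 lowers current even in CFTR-knockout pig cultures, so subtraction could discard real inhibition.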